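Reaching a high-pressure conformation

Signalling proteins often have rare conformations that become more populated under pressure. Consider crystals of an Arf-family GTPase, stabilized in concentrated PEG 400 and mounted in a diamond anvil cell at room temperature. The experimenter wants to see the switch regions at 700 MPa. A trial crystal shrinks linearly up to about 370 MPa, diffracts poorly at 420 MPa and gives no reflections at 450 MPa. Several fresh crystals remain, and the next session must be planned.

The usual practice is to compress steadily and equilibrate at the transition or target, but by then mixed conformers may have destroyed long-range order. Give the crystal its long wait earlier. Take a fresh one to roughly two-thirds of the failure pressure, here 300 MPa, and leave it for 12–16 hours. Weaker diffraction there is no reason to discard it. Remeasure the pressure, ascend stepwise and collect once the readings stabilize. Because this rule derives from one protein, test it on your own, adjusting the duration or holding pressure after a failure. It is unlikely to overcome unfolding.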